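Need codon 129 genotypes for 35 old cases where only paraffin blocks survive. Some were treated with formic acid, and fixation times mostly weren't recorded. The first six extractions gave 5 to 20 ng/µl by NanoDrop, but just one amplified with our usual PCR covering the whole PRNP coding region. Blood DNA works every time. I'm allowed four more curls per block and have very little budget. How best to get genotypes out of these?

Switch to an amplicon of about 70 to 100 bp spanning codon 129 (rs1799990). Formalin fragments DNA and formic acid makes it worse, so few templates will span the coding region. NanoDrop also overstates what is amplifiable.

Try this on your six existing extracts before cutting more. Use a hot-start polymerase, 40 cycles and 2 µl of template, both neat and diluted 1:5. Better amplification after dilution indicates inhibition.

The cheapest readout is usually a digest on 4% agarose or polyacrylamide. NspI cuts the methionine allele and BsaAI the valine allele, so using both stops partial digestion passing as MV. If you have qPCR access, price a TaqMan SNP assay, which saves handling.

For the remaining cases, choose blocks without formic acid where possible, keeping prion precautions. Extract two curls and reserve two. Dewax, digest with proteinase K overnight at 56 °C, heat at 90 °C for an hour to reverse crosslinks, then column purify into 30 µl.

Allele dropout can make MV look homozygous, so require two agreeing PCRs, or three for weak homozygotes. Include blanks and known MM, MV and VV controls, and set up away from your old PRNP products. For failures, try the reserved curls with a roughly 60 bp assay, and leave inconsistent cases uncalled.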